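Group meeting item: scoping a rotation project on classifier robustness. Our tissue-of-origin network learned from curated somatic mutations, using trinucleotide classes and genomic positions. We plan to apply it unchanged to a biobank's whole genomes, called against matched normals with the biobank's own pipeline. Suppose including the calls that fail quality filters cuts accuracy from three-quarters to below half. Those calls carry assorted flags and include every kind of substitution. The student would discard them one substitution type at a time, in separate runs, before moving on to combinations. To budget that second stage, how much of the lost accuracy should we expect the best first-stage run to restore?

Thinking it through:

With six substitution types, the tempting estimate is that each removal restores about a sixth of the loss. That assumes the failed calls are similarly abundant and harmful across types. The presence of every type says nothing about their proportions, and assorted flags need not mean assorted causes, because one chemical artefact can trip several filters.

Germline leakage would spread errors broadly, but matched normals should limit it. Mapping errors would also span types and distort the positional features, although their recurrence at similar sites across samples makes them less likely to imitate a particular tissue. Formalin would add C>T calls, but nothing here indicates fixed material.

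Library preparation applies even to frozen tissue. Acoustic shearing, commonly used to fragment DNA, can also oxidise guanine, which then pairs with adenine and produces C>A calls at low allele fractions. These can be numerous, are often absent from the separately prepared normal, and tend to end up among the rejected calls. A network trained on curated mutations has had little reason to ignore them, and it has probably learned that abundant C>A suggests tobacco exposure. The same calls would dilute the regional mutation pattern. Removing that one type could therefore repair both sets of features together.

The working expectation is that the best single run restores more than half of the lost accuracy, possibly nearly all, with C>A the likeliest candidate. Confidence is only moderate, since the biobank's preparation method and call counts are unknown. Budget the combination stage as a short, optional follow-up, and tally failed calls by substitution type before fixing the schedule. A fairly even tally would overturn this forecast and justify the longer search.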